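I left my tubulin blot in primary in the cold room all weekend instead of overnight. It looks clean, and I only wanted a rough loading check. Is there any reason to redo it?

No, a clean blot is fine for a rough loading check. A weekend in primary in the cold room is usually harmless, and the main risks, higher background and extra bands, would already be visible.

The one thing to check is saturation, because tubulin is abundant and a longer incubation can strengthen the signal enough to make unequal lanes look alike.

- If you used a digital imager, turn on the saturation display and use an exposure with no flagged pixels in the bands.
- If you used film, or the bands look thick and solid, take a shorter exposure. If the lanes still look similar when the bands are grey, you have your answer.

Should you later want numbers for a figure, a total protein stain is a better basis for normalisation, since tubulin can plateau at ordinary loads whatever the incubation time. For today's purpose, note the longer incubation in your records and carry on.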